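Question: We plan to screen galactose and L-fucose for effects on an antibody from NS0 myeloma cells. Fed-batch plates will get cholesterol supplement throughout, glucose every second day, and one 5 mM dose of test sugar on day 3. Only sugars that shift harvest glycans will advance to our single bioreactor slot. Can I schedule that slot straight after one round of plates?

Best answer: With NS0, most people will ask about cholesterol dependence, which your supplement already handles. Your timetable has a different weakness, in that candidates get one chance to act, as minor ingredients beside a plentiful chemical cousin. A screen like that can miss real activity, possibly because cells mostly use whatever is abundant. Full glucose feeding might leave both of your sugars looking useless, and since only hits advance, the bioreactors would never correct the mistake.

In CHO cells, these sugars can show next to nothing as boluses but alter glycans once they make up a substantial share of the feed. That isn't a universal finding, and nobody should assume that ratio explains it when dose and timing also differ. For NS0, treat it as a reason to check.

Either leave time for a second plate round to retest the negatives, or build replacement into the first. I would do the latter. At every sugar feed, hold the total mass constant and supply 10, 21, 42 or 83% as galactose, or 8, 17, 33 or 67% as fucose. Include glucose-only wells, and wells with the same test sugar schedule over full glucose. These ranges are borrowed from CHO, so follow viability and residual glucose, lowering the fraction if glucose runs out. Book the bioreactors for after those glycan results are due.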